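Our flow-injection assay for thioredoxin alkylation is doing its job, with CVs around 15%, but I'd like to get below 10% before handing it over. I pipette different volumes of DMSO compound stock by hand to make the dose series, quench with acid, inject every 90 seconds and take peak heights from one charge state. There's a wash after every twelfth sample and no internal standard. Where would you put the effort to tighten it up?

I'd start by making the DMSO identical in every well. Different stock volumes give different DMSO levels, which shift the charge envelope, so a single peak height changes even without alkylation. Then work down this list.

1. Make the dose series in neat DMSO and add a fixed volume, such as 2 µL per 100 µL reaction, including controls. This also avoids imprecise tiny transfers.
2. Integrate across the injection peak, sum all the main charge states, and report adduct divided by adduct plus unmodified protein. That cancels most injection and spray variation, and you can try it on existing data today.
3. Start and quench wells in the same order at the same pace, ideally with a multichannel pipette, so that incubation times match.
4. Run a blank after a strong sample. If carryover exceeds about 1%, wash after every injection or lengthen the cycle.

To find any remaining scatter, compare twelve injections of one pooled, quenched, mid-dose sample with twelve separate reactions. Scatter in the pool points to the measurement, a trend that resets after washing points to buildup, and extra scatter between reactions points to preparation.

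I'd only add an internal standard, such as ubiquitin in the quench, if you need absolute protein amounts. Before handover, confirm the CV near 50% conversion on three separate days.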